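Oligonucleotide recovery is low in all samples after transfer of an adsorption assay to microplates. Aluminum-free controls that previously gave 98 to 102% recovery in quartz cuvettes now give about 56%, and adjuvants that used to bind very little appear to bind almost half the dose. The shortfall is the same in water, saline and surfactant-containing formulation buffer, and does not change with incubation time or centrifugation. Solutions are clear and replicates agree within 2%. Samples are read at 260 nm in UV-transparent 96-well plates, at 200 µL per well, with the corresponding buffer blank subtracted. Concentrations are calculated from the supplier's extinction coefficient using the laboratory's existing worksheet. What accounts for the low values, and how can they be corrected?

The worksheet is almost certainly still assuming a 1 cm path length. In a standard 96-well plate, 200 µL gives a depth of about 0.56 to 0.6 cm, which matches the 56% recovery. The missing absorbance is then counted as binding. Real losses would be expected to vary with buffer or time.

1. Confirm this by reading one solution in both cuvette and plate. The ratio of blank-subtracted absorbances, plate over cuvette, is the effective path length in centimeters.

2. Add that value to the worksheet, so that concentration equals absorbance divided by the product of extinction coefficient and path length. Alternatively, use the reader's path length correction, but do not apply both.

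3. Recalculate the existing data, which should not need repeating. An apparent 46% bound, for example, becomes about 4% with a 0.56 cm path.

4. For future runs, include an oligonucleotide standard curve on each plate at the same volume and in matching buffer, since surfactant changes the meniscus slightly. Calculate percent bound as 100 × (1 − sample/control), using the blank-subtracted aluminum-free control, so that path length cancels.

Corrected controls should return to about 98 to 102%. If the cuvette also reads low, check the stock concentration and the worksheet's dilution factors.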